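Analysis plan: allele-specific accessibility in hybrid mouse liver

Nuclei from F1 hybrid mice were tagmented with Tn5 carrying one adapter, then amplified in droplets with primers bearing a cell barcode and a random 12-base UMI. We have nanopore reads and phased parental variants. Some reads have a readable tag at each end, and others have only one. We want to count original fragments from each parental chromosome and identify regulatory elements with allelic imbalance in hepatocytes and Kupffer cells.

The power of the allelic tests depends on retaining genuine fragments and counting each once. We expect most dual-barcode reads, roughly four in five, to carry the same UMI at both ends. A strand's two adapters are complementary, so it probably folds back and extends its untagged 3′ end across its own barcode and UMI. Assuming independent priming would put matching at 4^(−12), and rejecting matches on that basis could cost about half our usable reads.

1. We will extract both tags, reverse-complement one and reconcile the cell barcodes. Irreconcilable pairs will be set aside as possible chimeras.
2. We will plot the edit distance between each read's UMIs, expecting a tall peak at zero with an error shoulder and a smaller peak near 7–8. If matches are scarce, we will first check orientation and extraction.
3. We will shuffle UMIs among reads within each cell and choose a cutoff between the peaks that few shuffled pairs pass. The distant peak should resemble this background. Exact identity is too strict, because true copies of length L agree with probability about (1−e)^(2L), or 62% here at an error rate e of 2%.
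4. We will retain matched, unmatched and single-barcode reads. Only matched UMIs will correct each other, since unmatched ones reflect a second primer.
5. We will confirm that matched reads have diverse UMIs and align once. An insert followed by its reverse complement is a separate artifact and will be excluded.
6. We will deduplicate by cell barcode and insertion coordinates, and count UMIs within duplicate groups. Repeated priming could give one fragment several UMIs, which would inflate UMI-based counts and overstate significance.
7. We will assign fragments to parental alleles, sum them by element, cell type and animal, and test for imbalance.

The mechanism is inferred from read structure and the proportions rest on one platform, so we will report our own split for each library.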